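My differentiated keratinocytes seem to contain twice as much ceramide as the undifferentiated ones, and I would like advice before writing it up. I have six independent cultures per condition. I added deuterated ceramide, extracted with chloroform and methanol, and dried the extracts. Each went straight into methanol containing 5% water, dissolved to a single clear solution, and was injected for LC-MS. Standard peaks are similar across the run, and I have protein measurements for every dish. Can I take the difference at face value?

The first thing most people would do is divide each ceramide peak by the standard, normalize to protein, and compare the groups. That is the right analysis here.

Ceramides in 95% methanol do deserve a second look when the solvent has been shaken against hexane to remove fat. Water then drives the whole class toward the hexane, with no clear dependence on chain length. Against two volumes of hexane, 5% water costs more than half the signal obtained with dry methanol. Using 2% costs about a quarter and still removes most triglycerides, so it is the better starting point for such a cleanup.

That loss requires a second liquid layer to carry the ceramides away. Your dried extracts went directly into one clear solution, which you injected. There was no hexane to discard, so you need neither a partition correction nor a different water content.

Proceed with the ordinary analysis.

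1. Inspect the integration of each peak, and confirm its identity by retention time and fragments.
2. Check that the blanks are clean and that the peaks lie within the linear calibration range.
3. Calculate each amount as (ceramide area/standard area) × amount of standard added, applying response factors if you have them.
4. Divide by the protein in the corresponding dish.
5. Sum the species for each culture, and take the logarithm of that total.
6. Compare the conditions with the culture as the unit of replication. Use a paired test if the cultures were split from matched preparations, and Welch's test otherwise.
7. Report the fold change with its confidence interval, and adjust for multiple testing if you also test individual species.

If the routine checks pass and the interval supports the increase, you can report that the differentiated cells contain more ceramide per milligram of protein.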